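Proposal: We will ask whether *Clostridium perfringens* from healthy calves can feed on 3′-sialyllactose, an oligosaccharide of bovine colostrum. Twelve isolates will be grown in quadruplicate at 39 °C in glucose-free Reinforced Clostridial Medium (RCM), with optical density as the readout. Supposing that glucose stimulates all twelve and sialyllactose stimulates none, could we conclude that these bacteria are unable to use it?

Review: These would look like twelve independent negatives, but they have one environment in common. Whatever that environment fails to bring out may be missed in every strain, so unanimity cannot distinguish inability from unsuitable conditions. Nor can a positive control that skips the steps under test.

Your shared environment is RCM, and glucose needs none of the enzymes that dismantle sialyllactose. You could end up declaring the sugar unavailable to bacteria that can eat it.

This species gives grounds for caution. Its use of another milk sugar, 2′-fucosyllactose, can be invisible in RCM growth curves yet evident in yeast-Casitone medium. As the mechanism is unknown, extension to sialyllactose is only a possibility, but your proposed result would have to read "undetermined".

Add a yeast-Casitone arm, provide no-sugar, glucose and uninoculated controls for each medium, and incubate for 48 hours. Measure residual sialyllactose and fermentation acids regardless of turbidity. Depletion with extra growth or acid in either arm would show use. If the sugar remains intact in both while a known user depletes it, report "use not detected" and list the conditions.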